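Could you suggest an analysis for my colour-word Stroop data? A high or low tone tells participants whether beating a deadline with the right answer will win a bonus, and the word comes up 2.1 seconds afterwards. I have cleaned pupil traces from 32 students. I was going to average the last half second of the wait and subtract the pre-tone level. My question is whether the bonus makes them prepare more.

Fit a straight line to each student's average trace in each condition, from about 700 ms before the word until 300 ms into it, and test the bonus effect on its gradient. Finish at 200 ms if the word could provoke a light reflex. Your planned average could come out null despite clearly different gradients: effort apparently arrives just in time, leaving the slow pupil little chance to gain size, and a pre-tone baseline probably adds noise. The window is provisional, so confirm that small changes to it preserve the effect's direction.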